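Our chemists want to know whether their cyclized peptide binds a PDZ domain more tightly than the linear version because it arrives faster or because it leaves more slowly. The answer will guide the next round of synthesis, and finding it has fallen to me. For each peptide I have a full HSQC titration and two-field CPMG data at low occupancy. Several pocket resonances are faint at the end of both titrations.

Dispersion curves can fit well with the wrong bound population. Those faint resonances suggest motion within the complexes that raises bound R2, which an equal-R2 fit would misread as lower occupancy, distorting my on rates.

For each peptide, I will therefore fix the bound fraction pB from the titration Kd and sample concentrations, and fit free and bound R2 independently. That gives koff = (1 − pB)kex and kon = koff/Kd. I cannot assume both peptides suffer the same bias, so I will also fit conventionally and give the chemists only conclusions that survive both treatments.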